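A stem-cell biologist screening for genes that drive differentiation would naturally assume that waiting longer gives clearer hits. Yet potent genes act within a day, and their cells then divide slowly and die more often. After several days, unchanged neighbours have crowded out some of the best evidence.

Patience also misleads yeast researchers who test gene silencing with an inducible polymerase. Silenced DNA resists the enzyme at first, but transcription gradually leaks through, possibly during fleeting openings. Prolonged exposure makes a strong barrier look weak.

By different routes, both experiments erase their own early results.

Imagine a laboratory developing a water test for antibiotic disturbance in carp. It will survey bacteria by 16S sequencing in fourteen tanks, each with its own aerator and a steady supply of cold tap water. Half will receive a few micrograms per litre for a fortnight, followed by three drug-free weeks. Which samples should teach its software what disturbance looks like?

Here, too, time keeps working on the contrast of interest. Fresh water probably displaces the altered bacterial community, much as unchanged cells displace the differentiating ones. Final-week samples would understate the effect, and software told that they were disturbed would probably cry wolf.

The remedy differs in one respect, since the first hours are too soon. The sparse evidence suggests that low doses can need two weeks to leave a clear mark in water. That mark can fade after a week without drugs, even though bacteria on the fish's skin remain altered. The laboratory should therefore begin with the last dosing day, then add a pre-dose baseline and one washout date. It should compare treated with untreated tanks on each date, because untreated tanks drift too, and label water disturbed only when that water itself stands apart.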